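To test hair cells at one place in the cochlea, physiologists measure how much a second tone suppresses the electrical response to a first. Similar pitches give little signal, because the affected cells' currents are out of step and largely cancel.

RNA profiles along an intron can likewise stay flat when splicing accelerates. Growing transcripts should tilt the profile one way, but excised introns lingering in the sample probably tilt it back. Both totals conceal parts that behave differently.

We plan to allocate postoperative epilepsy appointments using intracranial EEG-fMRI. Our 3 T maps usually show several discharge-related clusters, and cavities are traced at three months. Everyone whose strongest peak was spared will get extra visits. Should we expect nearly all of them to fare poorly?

"Spared" is also a mixture, with patients in place of currents or RNAs. Those who lost no cluster tend to fare poorly, while those who lost a weaker one often do well, possibly because electrode artefact demoted the important activation. Pooling can therefore weaken the warning and mislabel good prospects. Centres' findings differ, so test this locally.

1. Retain maps with a dominant peak of at least medium confidence.
2. Flag likely poor outcome only when no significant cluster was resected.
3. Record "indeterminate" when only a weaker cluster, or part of the main cluster without its peak, was removed.
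4. Check each category against outcomes after at least a year before changing appointments.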